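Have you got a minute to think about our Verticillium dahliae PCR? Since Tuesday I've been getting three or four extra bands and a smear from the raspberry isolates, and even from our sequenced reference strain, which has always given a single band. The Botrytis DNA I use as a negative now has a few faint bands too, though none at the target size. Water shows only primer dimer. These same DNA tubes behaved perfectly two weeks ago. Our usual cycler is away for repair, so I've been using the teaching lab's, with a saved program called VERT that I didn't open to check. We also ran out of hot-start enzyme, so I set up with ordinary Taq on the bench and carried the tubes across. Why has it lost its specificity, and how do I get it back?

My best bet is that VERT has too low an annealing temperature, with the ordinary Taq adding to the trouble. It could be anyone's program, and Taq extends misprimed DNA while the tubes sit at room temperature. Extra bands from both your reference and Botrytis point to permissive conditions, and the water gives no sign of contamination.

Open the program first and compare it with your protocol, especially annealing temperature, cycle number and extension time. Save the correct version under your own name. Check the replacement buffer too, since adding magnesium to one that already contains it also reduces specificity. About 1.5 mM final is usual.

Then rerun the reference, one raspberry isolate, Botrytis and water. Set up on ice, add Taq last, carry the tubes on ice and load once the block reaches 95 °C. Include a duplicate set prepared on the bench as before. If both sets are clean, the program was responsible, assuming you left the magnesium unchanged. If only the cold set is clean, setup matters, so stay on ice until you have hot-start enzyme again.

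If both remain messy, this block may run differently from yours. Try annealing 2, 4 and 6 °C higher, choose the highest that keeps a strong reference band with Botrytis blank, and repeat everything run since Tuesday.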